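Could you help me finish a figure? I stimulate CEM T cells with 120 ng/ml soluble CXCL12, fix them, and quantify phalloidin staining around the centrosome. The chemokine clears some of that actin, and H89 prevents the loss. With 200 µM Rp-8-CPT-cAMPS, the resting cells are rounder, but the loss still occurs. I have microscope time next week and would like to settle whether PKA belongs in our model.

Spend your first session on less chemokine. Your antagonist competes with cAMP, and an effect confined to resting cells suggests that stimulation may outcompete it. Dismissing H89 as nonspecific now could lose you a real PKA contribution.

Preincubate with the same 200 µM for 30 minutes, then give 0, 30, 40 or 120 ng/ml CXCL12. Express actin loss against the matching pretreatment without chemokine. Look for inhibition at a reduced dose where vehicle-treated cells still clearly lose actin.

Next, record cAMP and PKA biosensors at ten-second intervals. Despite Gi signaling, expect a modest cAMP rise within tens of seconds, partly driven by calcium. BAPTA-AM (20 µM, 30 minutes) tests that link. Include antagonist-treated cells at 120 ng/ml, because escape from inhibition is still only an inference.

Finally, try cell-permeant Ht31 (20 µM, one hour) and its inactive control at full stimulation. It disrupts PKA anchoring regardless of cAMP.

Include PKA if it activates before actin falls and both inhibitors reduce the loss, and show the high and low doses. If actin falls with PKA verifiably suppressed, investigate other H89 targets.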